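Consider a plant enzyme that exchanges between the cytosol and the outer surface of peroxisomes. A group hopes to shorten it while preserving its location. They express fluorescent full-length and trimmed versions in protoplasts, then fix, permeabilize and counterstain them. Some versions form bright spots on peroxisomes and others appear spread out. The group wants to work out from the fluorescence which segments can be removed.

Let B be the bound amount in a living cell and C the unbound amount. Targeting is B / (B + C).

Processing retains a fraction b of the bound pool in place and a fraction c of the unbound pool. Ignoring redistribution, the fixed image reports bB / (bB + cC). This matches the true share only when b equals c.

As c approaches zero, the ratio approaches one even for small B, so severe defects can look normal. As b approaches zero, real targeting disappears. Both fractions may differ between constructs, so one spread-out variant cannot vouch for a spotted one.

The remedy is to measure before either loss occurs. Express each version at similar, near-endogenous levels and image live protoplasts, recording faint cytosol without saturating the spots. Segment peroxisomes using only a second marker. With background removed, compute 100 × integrated peroxisomal signal / integrated cell signal for 20–30 cells per version across independent transfections. Judge each segment against the full-length enzyme, using free fluorophore to estimate cytosolic overlap.

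The algebra shows what can happen, but experimental evidence is mixed. Test each version before and after processing.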